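Two cohorts of rabbits can receive the same vaccine and produce antibodies of unequal potency, for no known reason. However carefully one cohort's sera are remeasured, the scatter will not reveal how far the next cohort may differ.

Similarly, the network layer that best matches a brain region's response to sounds can recur in fresh listeners, but change under a metric that weights features differently. Each check omits a major source of uncertainty by keeping it fixed.

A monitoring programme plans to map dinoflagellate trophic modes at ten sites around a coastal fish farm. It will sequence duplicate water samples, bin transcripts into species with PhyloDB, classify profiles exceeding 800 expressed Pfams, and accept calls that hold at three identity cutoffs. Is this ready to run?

The duplicates and cutoffs all retain PhyloDB, which stands where the cohort and the metric stood. Its gaps probably mimic silent genes, so an apparently solid zone of heterotrophy might be blamed on the farm when it depends on the reference. As in the imaging case, more samples would not expose this.

The plan needs two additions, because the binning database can decide the predicted mode. Bin separately against EukProt with identical settings, noting shared source transcriptomes, which make agreement less informative. Then compare photosynthesis and digestion expression within each bin across sites. Map a trophic difference only where both databases give it and the pathways fit, and shade conflicting sites as unresolved.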